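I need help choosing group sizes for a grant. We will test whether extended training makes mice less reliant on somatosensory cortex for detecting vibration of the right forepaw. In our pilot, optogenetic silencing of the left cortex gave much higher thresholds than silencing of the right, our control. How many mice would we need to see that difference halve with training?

Re-estimate the effect first, or you risk an underpowered study. Contralateral silencing can promote "no" and ipsilateral silencing "yes", so your difference may be mostly bias.

Repeat the pilot with interleaved left, right, bilateral and laser-off trials, matching light per site and including blanks. Results vary between labs, so verify that false alarms shift oppositely and return to baseline bilaterally. If they do, power the study to detect a halving of the bilateral loss in psychometric slope, using its variability across mice. Expect a much smaller effect and a larger cohort.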